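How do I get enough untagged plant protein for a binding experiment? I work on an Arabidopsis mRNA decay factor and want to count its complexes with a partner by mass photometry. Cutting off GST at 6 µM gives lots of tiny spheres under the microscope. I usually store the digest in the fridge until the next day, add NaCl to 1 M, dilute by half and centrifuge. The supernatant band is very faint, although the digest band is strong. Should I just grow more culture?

A strong digest band and a faint supernatant band arise when the freed protein condenses into droplets that sediment. More culture would mostly give you more pellet. Certain condensates, such as those of yeast Edc3 and Pat1, persist in salt or glycerol and form at submicromolar levels, so halving 6 µM achieves little. Arginine dissolves those, and fresh ones need less than day-old ones.

Skip the night in the fridge. Digest a small sample at pH 7.5 and, within an hour of spheres forming, split it into 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine at matched protein concentration. Run salt and glycerol too, since arginine is not guaranteed for your protein. Look, spin, and divide each supernatant band by its equal-volume unspun band.

Use the least arginine that recovers nearly everything, ideally during cleavage if your protease tolerates it, and keep it in later buffers. Measure that day, diluting immediately beforehand, with matching arginine in blanks and calibrants. Try two residual concentrations, as arginine could weaken your complex.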